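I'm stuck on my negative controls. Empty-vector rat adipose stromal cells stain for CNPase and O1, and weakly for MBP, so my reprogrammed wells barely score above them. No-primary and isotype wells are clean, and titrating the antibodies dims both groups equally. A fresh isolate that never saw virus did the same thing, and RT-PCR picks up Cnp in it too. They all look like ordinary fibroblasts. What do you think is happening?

I think you are seeing real baseline expression in the stromal cells, which makes these markers poor evidence of conversion. Untreated rat adipose stromal cells can express CNPase, O1, NG2 and some MBP and MOG without being glia. Your fresh isolate rules out the virus, the clean controls argue against secondary antibody or general background, and the RT-PCR independently supports the CNPase result.

Cross-reactivity may add to the other two signals. Weak MBP could reflect Golli products of the same gene, which occur outside myelinating cells and share epitopes with classic MBP. O1 recognises galactocerebroside and related lipids, and can give misleading intracellular staining after fixation and permeabilisation. Isotype controls don't exclude either kind of cross-reactivity. Schwann cells from nerves in the fat are possible, but would give a Sox10-positive subpopulation rather than uniformly stained fibroblast-like cells.

I would stop titrating and change the readout to myelin-associated glycoprotein (MAG), which the starting cells lack and which appears unusually early in this conversion. Fix in 4% paraformaldehyde for ten minutes, permeabilising if your antibody needs it. O4 in unpermeabilised sister wells is only supporting evidence, because Sox10 alone induces it in flat, unconverted cells. Run primary rat oligodendrocytes alongside at identical exposure, since your background may look trivial next to real MBP. Keep empty-vector and Sox10-only cells in the same induction medium for the same time. MAG is not widely validated for this purpose, so confirm that it is rare in both, and set your threshold on the empty-vector wells.

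Count a cell as converted only if it has MAG and a small body with branched processes, scoring blind at about four and six weeks. Then give a week of T3 without mitogens and look for strong MBP in processes and membrane sheets, backed by qPCR for Mag and Myrf. Schwann cells also express MAG, so check myelin protein zero and periaxin. Sox10 and Olig2 staining can't count as evidence if you supplied them.

If the markers remain ambiguous, ensheathment of axons or nanofibres is the deciding test. And if the reprogrammed wells also look fibroblastic and lack MAG, they probably haven't converted yet. The first converted cells take three to four weeks, so check factor coexpression and culture for longer.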